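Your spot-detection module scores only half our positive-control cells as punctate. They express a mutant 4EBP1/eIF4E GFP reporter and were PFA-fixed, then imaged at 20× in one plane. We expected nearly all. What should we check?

First check whether the negative cells have puncta you can see. Half may be the true figure, depending on the mutant and its expression. Score about 100 cells by eye, blind to the calls, then compare with the detection overlay.

1. If the negatives look diffuse, plot the punctate fraction against GFP intensity. A rise with brightness points to expression, so exclude untransfected cells and use one intensity gate throughout. Also confirm that both partners are expressed, and which mutant you have. T37A/T46A/S65A/T70A can stay partly diffuse in fed cells, probably because mTORC1 regulates other sites.
2. If they look grainy or blurred, reimage at 40× to 60× with high numerical aperture and 0.5 µm z-steps. One 20× plane misses small or out-of-focus spots.
3. If clear puncta are missed, check the cell masks, spot size range, contrast threshold and minimum spots per cell. Size limits in pixels must suit your magnification. Tune against negative controls too, then lock the settings.
4. If puncta remain scarce, image the same field before and after fixation, since PFA can alter condensates. If they disappear, score live cells.

On the next plate, include wild-type reporter with vehicle or 250 nM Torin1 for about 12 hours. If treated cells score well above the mutant with identical settings, detection is working, and they are your better positive control. Treat the mutant too, since four-alanine reporters may not respond in every system. If it rises, try changing all 4EBP1 serines and threonines to alanine, and confirm equally high scores with and without Torin1.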